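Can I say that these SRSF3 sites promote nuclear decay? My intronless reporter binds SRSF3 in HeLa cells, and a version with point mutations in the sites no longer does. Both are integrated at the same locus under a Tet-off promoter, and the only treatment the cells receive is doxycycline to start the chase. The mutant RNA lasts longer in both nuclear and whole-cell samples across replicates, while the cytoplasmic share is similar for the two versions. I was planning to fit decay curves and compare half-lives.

Yes, go ahead with that comparison. Claims about SRSF3 and decay become difficult when the protein is knocked down, because in HeLa cells that also lowers RBM7, ZCCHC8 and MTR4, the subunits of the exosome adaptor NEXT. An RNA can then survive simply because there is less machinery to destroy it. Your cells receive only doxycycline, and the difference between your samples lies in the reporter. Both versions meet the same machinery, so you have no need for NEXT blots or rescue experiments.

Normalize each time point to a stable RNA and then to time zero. If the decline is roughly exponential, fit ln(fraction remaining) = −kt and calculate the half-life as ln(2)/k. Fit each biological replicate separately, and report the ratio of mutant to wild-type half-life with a confidence interval.

Show the fractionation too, since SRSF3 supports export and your similar distributions argue against that explanation. You can conclude that the sites promote turnover of this reporter, consistent with SRSF3 acting on the RNA it binds.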